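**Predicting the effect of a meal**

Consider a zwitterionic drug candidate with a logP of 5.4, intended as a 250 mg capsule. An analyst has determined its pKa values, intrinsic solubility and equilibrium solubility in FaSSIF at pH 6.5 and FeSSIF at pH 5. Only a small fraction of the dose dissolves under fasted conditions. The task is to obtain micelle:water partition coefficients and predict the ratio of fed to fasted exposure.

Fitting these solubilities alone may underestimate the ratio. Both media lack oleic acid, which can approximately halve fasted solubility and shift fed solubility in either direction, depending on pH.

Measure each medium alongside a version containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for FaSSIF and 6.5 and 0.72 mg/mL for FeSSIF. Include fed checks at pH 6.5 and 7. Fit neutral and ionized coefficients separately for the standard and supplemented pairs, then simulate with each. Because supporting evidence is sparse, verify the provisionally preferred supplemented set against fasted clinical exposure.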